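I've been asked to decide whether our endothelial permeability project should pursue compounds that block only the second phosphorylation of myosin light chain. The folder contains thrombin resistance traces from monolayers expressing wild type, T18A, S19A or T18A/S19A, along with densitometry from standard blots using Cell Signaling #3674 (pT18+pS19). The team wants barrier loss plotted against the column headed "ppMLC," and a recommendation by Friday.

The recommendation depends on what that column measures. On blots, #3674 should detect wild type and S19A, but neither T18A nor the double mutant. In S19A it is seeing pT18 alone. If I count that as ppMLC, a leaky S19A monolayer would seem to support a need for two phosphates, when it might show that one is enough.

I'll rename the column "#3674 signal" and request Phos-tag blots of the same lysates, with a vector control to identify endogenous MLC. The S19A signal should fall at the mono-phosphorylated position. My x-axis will then come from total-MLC densities, as di divided by (unphosphorylated + mono + di).

Earlier validation on native lysates or stained cells wouldn't reassure me. The antibody can look di-specific in both, so every mutant and assay needs checking. The evidence is also limited to porcine aortic cells.

Either single mutant can support barrier disruption, making T18A/S19A my loss-of-function comparison. If the singles leak and the double is protected, I'll advise that blocking only the second phosphate is unlikely to suffice.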